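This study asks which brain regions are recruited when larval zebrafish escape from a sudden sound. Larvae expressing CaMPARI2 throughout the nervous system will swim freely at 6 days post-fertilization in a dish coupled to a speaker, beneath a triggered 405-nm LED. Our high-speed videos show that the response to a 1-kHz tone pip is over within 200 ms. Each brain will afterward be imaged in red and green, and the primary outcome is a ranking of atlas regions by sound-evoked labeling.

Each 250-ms light pulse will begin 750 ms after the tone, well after the escape has ended. Conversion is most effective at onsets of about 500-750 ms, probably because calcium must accumulate and the indicator enters its convertible state slowly. Illuminating at 250 ms, just after the movement, would give a weaker map that varies more between fish.

Larvae will receive 100 pairings, 45 s apart, at a measured irradiance near 1.1 W/cm². Controls will receive the same tones and light, with each pulse ending at tone onset. We will confirm that both groups escape equally often.

After atlas registration, we will compute the red/green ratio, R, and report log2(R / median control R) per region and fish. Auditory and reticulospinal regions should rank highly. If they do not, we will reconsider timing before raising the dose.

Because results differ between laboratories, a pilot will first check onsets of 250, 500, 750 and 1,000 ms, with about ten larvae each. Strong, consistent enrichment in prespecified hindbrain regions will determine the final setting.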